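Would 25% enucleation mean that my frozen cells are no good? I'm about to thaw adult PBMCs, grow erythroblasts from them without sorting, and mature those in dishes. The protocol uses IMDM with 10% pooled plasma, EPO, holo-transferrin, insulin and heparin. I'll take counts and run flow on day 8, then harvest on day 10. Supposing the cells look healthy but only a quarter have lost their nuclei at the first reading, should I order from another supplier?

That figure wouldn't condemn your cells. About a quarter is what IMDM gives on day 8, even with 10% plasma. The same kind of cells in human plasma-like medium (HPLM) reach over half, and you get more cells. A new supplier would leave you with the same base.

Divide one expanded batch between IMDM and HPLM. Your plasma can stay, with 3 U/mL EPO, 500 µg/mL holo-transferrin, 10 µg/mL insulin and 4 U/mL heparin in both. Seed equally, and feed both on days 3 and 6.

Compare the number of reticulocytes, meaning cell count multiplied by the fraction that is CD235a-positive and DRAQ5-negative. Don't count expelled nuclei, which are under 7 µm, and look at cytospins to verify the scoring.

Do this on day 10 as well as day 8, because enucleation is still climbing and it isn't settled whether IMDM gets there eventually. If its yield draws level, HPLM was just quicker. If both are poor, investigate your vials and supplements. If HPLM is ahead at harvest, repeat with other donors and change over.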